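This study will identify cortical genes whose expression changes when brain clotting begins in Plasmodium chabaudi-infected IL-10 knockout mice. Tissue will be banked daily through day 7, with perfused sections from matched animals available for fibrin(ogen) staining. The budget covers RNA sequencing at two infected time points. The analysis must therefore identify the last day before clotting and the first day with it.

Onset will be assigned from live recordings. In these mice, short-lived coagula are moving through superficial cortical vessels on day 3, while perfused sections give a weak, inconclusive signal. Both methods detect the stationary thrombi of day 7. A baseline chosen from histology could therefore come from a brain in which clotting has already started.

1. Imaging cohorts will cover days 1, 2 and 3, each with identically handled uninfected knockouts. They will be separate from the sequencing animals, so that surgery and dyes do not affect the expression data.

2. Each mouse will receive 100 µL of Alexa 488-conjugated fibrinogen at 1.5 mg/mL intravenously, both 48 and 24 hours before its session. Plasma will be marked with intraperitoneal 2% Evans blue at 4 mL/kg. Heparin will be withheld as a precaution.

3. Anaesthetised mice will undergo two-photon imaging through a thinned skull, with stacks at 4–6 sites and time series of 15–45 minutes.

4. A reader blind to group will count bright aggregates against the dim circulating label, scoring moving and stationary objects separately and noting dark occlusions. Moving events will be divided by minutes recorded, giving one rate per mouse.

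5. Onset will be the earliest day with an excess over controls. It will apply to superficial cortex, since stacks span only 50–200 µm, and RNA will be taken from the corresponding region.

6. Negative sections will not qualify a day as a baseline. This includes unperfused sections, because the discrepancy may arise from sampling rare events and has not been shown to result from washout.

We will sequence the onset day and the preceding day with no excess on imaging. If coagula are present on day 1, tissue collected before infection will serve as the baseline.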